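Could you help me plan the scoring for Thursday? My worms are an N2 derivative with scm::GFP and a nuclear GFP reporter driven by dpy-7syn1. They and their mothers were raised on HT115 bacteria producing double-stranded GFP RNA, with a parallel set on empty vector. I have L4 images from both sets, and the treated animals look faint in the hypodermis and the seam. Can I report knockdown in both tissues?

Yes, that is the expected reading, provided the imaging settings match.

Predicting loss in both tissues can go wrong when the RNA is made inside just one of them. An intron-spaced hairpin expressed from dpy-7syn1 can silence the hypodermis yet leave the seam bright, even with normal RNA transport. Your RNA comes from the food, however. It is taken up through the gut and distributed to both tissues. The dpy-7syn1 promoter in your strain only drives a reporter, so it places no restriction on where silencing occurs.

Go ahead with ordinary feeding RNAi scoring:

1. Compare animals of the same stage, since reporter brightness can change during development.
2. Confirm that each tissue was imaged at an exposure that leaves empty-vector controls unsaturated, and that treated worms received the same exposure.
3. Record hypodermal and seam fluorescence in every animal as absent, reduced or unchanged.
4. Report those proportions beside the controls, and repeat on fresh plates.

You need no sid-1 cross or new construct. If you later switch to a tissue-expressed hairpin, check both reporters again, because labs have had mixed results with confinement.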